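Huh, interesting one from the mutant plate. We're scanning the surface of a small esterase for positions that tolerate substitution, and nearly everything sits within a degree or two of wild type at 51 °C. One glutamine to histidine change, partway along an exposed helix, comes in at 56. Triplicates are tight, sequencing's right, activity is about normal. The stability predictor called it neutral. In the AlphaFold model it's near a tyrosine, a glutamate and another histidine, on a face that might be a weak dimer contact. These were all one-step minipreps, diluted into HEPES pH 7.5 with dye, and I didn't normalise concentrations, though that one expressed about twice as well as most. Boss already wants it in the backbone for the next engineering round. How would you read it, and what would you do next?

I suspect you've built a metal site. Two histidines and a glutamate could bind nickel carried over from the minipreps, assuming they were Ni-NTA, and the predictor would miss that. Next likeliest is the higher concentration favouring the dimer, followed by real stabilisation through a new contact.

Desalt mutant and wild type, match them at about 3 µM, and run each untreated, with 1 mM EDTA, and with 20 to 50 µM nickel chloride. Add a 1 to 20 µM protein series in EDTA.

If EDTA erases the advantage and nickel supports it, it's metal. If Tm climbs with concentration, check for dimer by size exclusion. Ask your boss for a day, and adopt it if the gain survives EDTA at matched concentration. Otherwise, keep it only if it helps under your working conditions.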